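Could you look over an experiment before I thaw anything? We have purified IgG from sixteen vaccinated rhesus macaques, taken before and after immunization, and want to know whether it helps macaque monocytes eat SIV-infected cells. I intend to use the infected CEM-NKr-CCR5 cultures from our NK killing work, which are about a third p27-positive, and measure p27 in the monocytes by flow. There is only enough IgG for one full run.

A monocyte registers true whole-cell uptake only if it can enclose the target, whereas NK killing needs just contact. CEM-derived cells may therefore leave every animal at background, probably because they are larger than monocytes. Make the smaller primary macaque CD4+ T cells your default.

1. Obtain activated, infected primary cells, aiming for 10–40% p27-positive.
2. Coat 30,000 per well with IgG for 30 minutes at 37°C. Include preimmune, irrelevant-IgG and antibody-free wells.
3. Add 90,000 dyed monocytes for three hours.
4. Wash, stain surface CD3, fix, permeabilize and stain p27.
5. Gate p27 on the antibody-free wells, and check that positive monocytes lack surface CD3, which marks attached targets.
6. Subtract the irrelevant-IgG percentage of p27-positive monocytes from each sample's percentage, then compare paired bleeds.

These conditions come from limited human HIV work, and experience with lines varies between groups. Before touching your scarce samples, use a spare active antibody to test dose, timing and both target types. Keep the line only if it performs comparably.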